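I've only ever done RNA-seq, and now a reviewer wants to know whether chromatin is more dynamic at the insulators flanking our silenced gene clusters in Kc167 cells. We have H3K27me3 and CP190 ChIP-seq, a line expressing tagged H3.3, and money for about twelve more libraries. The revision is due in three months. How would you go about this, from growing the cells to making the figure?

I'd measure turnover with CATCH-IT, which labels new histones. H3.3 alone could mislead you, because at fly H3K27me3 edges, notably those binding dCTCF, it can peak where turnover dips. Sequence CATCH-IT, H3.3 ChIP and their inputs in triplicate, reporting H3.3 only as enrichment. If labeling fails and your tag is inducible, compare roughly 3 and 24 hours of induction.

Use about 50 million log-phase cells per sample. For CATCH-IT, starve of methionine for 30 minutes, label with 4 mM azidohomoalanine for three hours, and biotinylate nuclei. Digest to mononucleosomes with MNase, save 10% as input, and capture with streptavidin or the tag antibody. Check an active versus a silent gene by qPCR before sequencing 20 million read pairs each. Allow a month each for piloting, libraries and analysis.

Align with Bowtie2 and use deepTools to plot pulldown over input, correcting for nucleosome depletion, around CP190 summits at H3K27me3 edges, all oriented alike. Show heatmaps and replicate averages against flanks, domain interiors and other CP190 sites. Split by published dCTCF binding, and separate out sites near promoters, which could explain the signal alone.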